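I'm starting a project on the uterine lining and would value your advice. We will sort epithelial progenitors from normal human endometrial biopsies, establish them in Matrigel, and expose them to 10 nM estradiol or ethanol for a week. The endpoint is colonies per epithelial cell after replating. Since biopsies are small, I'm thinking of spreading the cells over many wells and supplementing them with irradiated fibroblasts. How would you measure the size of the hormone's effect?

A fold change depends on the control as much as on the treated sample, and feeders can move the control. For normal human breast luminal progenitors in Matrigel, irradiated 3T3s alone bring colony-forming frequency close to double. Estradiol looks marginal on top of that, although it gives around twice the control value in denser gels lacking feeders.

Not every laboratory sees the same thing, and carryover to endometrium is unproven, so here is my plan.

First, concentrate your cells into fewer wells without fibroblasts. The breast protocol uses 50,000 per well of a 96-well plate.

Second, reserve part of one sort for equally dense wells containing 200,000 feeders, and give both versions ethanol or estradiol. Feeders are hiding the response if they elevate the ethanol value while reducing the fold change.

Third, withdraw estrogen from spare gels for 48 hours, then treat. Begin with PGR, GREB1, H19 and ESR1 as candidate markers at 24 hours, and maybe day seven. Static PGR and TFF1 are insufficient grounds for abandoning a biopsy.

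Save the remaining fibroblasts for replating.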